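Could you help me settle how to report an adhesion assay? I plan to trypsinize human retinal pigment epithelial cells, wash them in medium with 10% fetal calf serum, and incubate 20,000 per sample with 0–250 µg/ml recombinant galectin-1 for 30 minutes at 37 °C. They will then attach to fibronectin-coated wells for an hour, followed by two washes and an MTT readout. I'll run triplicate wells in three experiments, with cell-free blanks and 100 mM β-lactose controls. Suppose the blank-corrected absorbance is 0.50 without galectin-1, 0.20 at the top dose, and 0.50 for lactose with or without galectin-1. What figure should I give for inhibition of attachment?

Report 60% inhibition of attachment at 250 µg/ml galectin-1, calculated as (0.50 − 0.20)/0.50 × 100. Attachment at that dose is 40% of the untreated control.

The blanks have already removed background, so no further subtraction is needed. Lactose alone leaves the signal at 0.50, showing that the sugar and its added osmolarity do not disturb the assay. Its complete reversal of the galectin-1 effect indicates that the inhibition depends on carbohydrate binding.

MTT measures metabolic activity, so the figure assumes that attached cells reduce the dye about equally with and without treatment. That is reasonable here. Exposure lasts only about 90 minutes before unbound lectin is washed away, and a metabolic loss large enough to explain a 60% drop is unlikely in these cells over that time.

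Calculate the percentage within each experiment from its triplicate means, then give the mean and standard deviation with n = 3. You could write: "Galectin-1 at 250 µg/ml inhibited attachment to fibronectin by 60%, and 100 mM β-lactose abolished this effect."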